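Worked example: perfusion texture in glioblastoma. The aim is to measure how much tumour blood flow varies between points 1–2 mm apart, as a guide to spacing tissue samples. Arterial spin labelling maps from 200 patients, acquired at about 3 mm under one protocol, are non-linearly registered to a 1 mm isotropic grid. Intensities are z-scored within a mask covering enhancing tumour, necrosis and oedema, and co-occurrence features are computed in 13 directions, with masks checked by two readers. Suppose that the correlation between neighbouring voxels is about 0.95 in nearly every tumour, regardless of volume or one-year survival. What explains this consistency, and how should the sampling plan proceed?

The key comparison is between the distance of interest and the distance the scan resolves. Acquisition at about 3 mm averages flow within each voxel, and the effective resolution of arterial spin labelling is often coarser because of readout blur and motion. Resampling produces about 27 small voxels per original voxel without adding information, so neighbours are largely weighted averages of the same measurements.

That effect is large enough to explain the result. As a rough calculation, linear interpolation of completely independent 3 mm values gives a correlation of about 0.85 at a 1 mm step along an axis. Pure noise blurred to a width of roughly 7–8 mm at half maximum gives about 0.95 averaged over the 13 directions. Interpolation therefore mainly imposes smoothness here, and its near-constant value across volumes and outcomes is what a shared protocol and pipeline would produce.

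The mask adds to this. Broad differences between enhancing tumour, necrosis and oedema enlarge the total variance relative to differences between neighbours, pushing the correlation higher. Z-scoring leaves correlation essentially unchanged, and accurate masks cannot restore missing resolution. Passing noise through the same pipeline would show the baseline, but would not recover the fine structure.

The 0.95 is therefore best explained by acquisition blur and interpolation, reinforced by broad regional contrast. It does not show that blood flow is uniform over 1–2 mm, since tumours with very different variation at that scale could give the same maps. Sample spacing should not be derived from it. The native maps can guide sampling between broad perfusion regions, roughly a centimetre apart after allowing for blur and navigation error. Fine spacing needs a pilot with closely spaced, spatially recorded samples assessed for vascularity and the intended tissue endpoint, or a flow method with true submillimetre resolution.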